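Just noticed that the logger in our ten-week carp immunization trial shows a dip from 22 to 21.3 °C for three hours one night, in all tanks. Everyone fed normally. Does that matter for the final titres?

No, that won't have any detectable effect on your final titres. Carp antibody responses do depend on temperature, but meaningful changes take shifts of several degrees, usually sustained for days or weeks. At 21.3 °C, your fish were still comfortably within the range where they respond well, and pond carp experience larger swings on an ordinary summer night.

To put a number on it, a drop of 0.7 °C for three hours costs less than 0.1 degree-days, out of about 1,540 over the ten weeks. Every tank had the same dip, so it doesn't bias the comparison between groups, and normal feeding is good evidence that the fish weren't bothered.

Keep your sampling dates and analysis as planned. Note the dip in the trial record, save the logger file, and report temperature in the methods as you normally would, with the mean and standard deviation or range.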